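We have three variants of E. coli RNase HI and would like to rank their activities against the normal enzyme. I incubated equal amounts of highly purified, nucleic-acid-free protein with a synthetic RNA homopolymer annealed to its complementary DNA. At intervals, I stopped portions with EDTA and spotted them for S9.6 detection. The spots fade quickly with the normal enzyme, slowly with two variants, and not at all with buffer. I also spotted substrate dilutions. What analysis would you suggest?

The usual approach is to read S9.6 intensity as hybrid remaining. Its weakness is that the antibody also sees double-stranded RNA, which can persist in genomic preparations and vary with the strain. For that material, you would digest everything with RNase III and score the further loss caused by RNase H.

Your reactions contain a single RNA homopolymer whose only partner is DNA, and the proteins bring no RNA with them. There is no RNA duplex to remove, so the usual reading is sound.

1. Subtract membrane background and use the substrate dilutions to convert unsaturated spots into amounts of detectable hybrid.
2. Plot those amounts against time for each protein and for buffer.
3. Fit a line to the early, approximately straight part of each decline.
4. Divide each variant's slope by the normal enzyme's slope, and repeat with independent reactions.

Rank the variants by those ratios. Treat close values as unresolved, since the blot gives a semiquantitative measure of hybrid loss and does not count individual cuts.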